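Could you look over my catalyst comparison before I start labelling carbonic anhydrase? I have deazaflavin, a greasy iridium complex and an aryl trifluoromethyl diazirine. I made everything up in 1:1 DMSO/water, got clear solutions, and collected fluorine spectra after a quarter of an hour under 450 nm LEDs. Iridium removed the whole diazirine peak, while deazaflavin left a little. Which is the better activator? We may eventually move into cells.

A residual peak like yours reflects both how quickly a catalyst activates diazirine and how long that catalyst survives. Excited deazaflavin converts DMSO to dimethyl sulfone and decomposes sooner in consequence. The solvent that dissolves your iridium therefore handicaps its rival, and the essential change is to measure deazaflavin in buffer.

1. Put 980 µL of PBS, pH 7.4, in each vial. Add 10 µL of 10 mM diazirine, then 10 µL of 1 mM deazaflavin, both from DMSO stocks. You now have 100 µM substrate, 10 µM catalyst and 2% DMSO.
2. Seal and bubble with argon for 10 minutes, because oxygen competes for the catalyst's triplet and forms potentially damaging singlet oxygen.
3. Illuminate at 450 nm for 1, 2, 5 or 15 minutes, keeping one vial dark. Early points separate catalysts that both finish.
4. Add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire ¹⁹F spectra. Look near −61.4 ppm for this standard, −64.2 ppm for diazirine and −76.6 ppm for the alcohol product.
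5. Divide the diazirine integral by the standard integral to get R, or R₀ for the dark vial. Percentage conversion is 100 × (1 − R/R₀).

Treat your iridium identically, but in 1:1 DMSO/water. Where solubility permits, run both catalysts in both media and give buffer the most weight. A water-soluble iridium analogue allows a direct comparison in PBS.

The solvent penalty rests on little evidence, and no DMSO cutoff is known. If a reaction stalls, compare absorption spectra before and after illumination and seek the sulfone proton signal near 3.1 ppm.

Finally, label your carbonic anhydrase in aerated buffer, since water-soluble iridium can label more strongly even when both conversions are complete. Before moving into cells, test toxicity, which tends to favour deazaflavin over cell-permeable iridium, and try 10 mM glutathione, which may roughly halve deazaflavin's conversion.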